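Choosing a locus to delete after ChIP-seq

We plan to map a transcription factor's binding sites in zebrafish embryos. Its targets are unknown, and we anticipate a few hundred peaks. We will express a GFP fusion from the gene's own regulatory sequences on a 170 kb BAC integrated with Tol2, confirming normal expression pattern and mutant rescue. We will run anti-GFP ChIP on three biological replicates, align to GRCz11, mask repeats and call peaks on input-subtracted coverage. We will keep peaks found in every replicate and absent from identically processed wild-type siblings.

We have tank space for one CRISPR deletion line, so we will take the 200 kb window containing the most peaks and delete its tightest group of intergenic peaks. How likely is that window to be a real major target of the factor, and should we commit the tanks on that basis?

Your 200 kb window is suspiciously close in size to your 170 kb BAC. In the transgenic embryos, reads from that interval will come from both the native locus and every integrated copy, and alignment to GRCz11 will stack them all at the native address.

Extra copies raise the background there. Input subtraction helps, but it removes an absolute amount, so any local excess of ChIP over input still scales with copy number, and the noise grows too. Weak bumps at open chromatin can then cross the peak threshold throughout the interval. Tol2 often delivers single copies, which would limit the effect, but you have not established copy number, and multiple insertions are possible.

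Your filters would tend to keep these peaks. Every replicate carries the BAC, so the bias repeats, while wild-type siblings lack it, so the peaks look specific. Repeat masking leaves the BAC's unique sequence untouched. Normal expression and rescue make a badly behaved fusion unlikely, but say nothing about this counting problem.

The ranking rule then magnifies it. A few hundred peaks spread over roughly seven thousand windows leave most windows empty, so a handful of extra calls could win. Real enhancer clusters could also win, and factors do often regulate their own genes, but peak density at that locus cannot separate autoregulation from extra DNA.

I think there is a substantial chance that your top window will be the BAC interval, though I cannot give reliable odds without the copy number. A deletion there could even produce a convincing phenotype by disturbing expression of the factor itself. A winner elsewhere would probably reflect real binding, although binding alone does not make it a major target.

I would not commit the tanks on the present rule. Exclude the BAC's genomic coordinates and rank the remaining windows. Then use the mutant you already have to check by qPCR whether genes near the leading clusters change expression at your ChIP stage. Give the tanks to the best cluster beside a gene that responds.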